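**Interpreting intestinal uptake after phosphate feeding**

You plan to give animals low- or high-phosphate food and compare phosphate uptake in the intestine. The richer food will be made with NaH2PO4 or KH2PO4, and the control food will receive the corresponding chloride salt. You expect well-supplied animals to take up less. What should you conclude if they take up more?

**Add a pH-matched high-phosphate group before interpreting the rise.** Dihydrogen salts add acid and chloride salts do not reproduce it, so your design changes two things together. Such diets can raise uptake in rats, yet jejunal vesicles show no rise when all diets are at pH 7.2. Different labs get different outcomes, and other segments or species may respond differently, so test your own preparation.

1. Measure the pH of each food in water slurries made the same way. Continue if the values differ.
2. Prepare a matched diet. To bring an AIN base from 0.1% to 0.6% phosphorus, use 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Allow for their sodium and potassium, and confirm the pH.
3. Feed small groups the low-phosphate, original and matched diets in parallel, with equal phosphorus in the last two. Use one feeding and sampling timetable, and assay the same segment.

Matching may leave uptake unchanged. If the rise remains, attribute it to phosphate. Otherwise, report it as an effect of the original diet and name the salt.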